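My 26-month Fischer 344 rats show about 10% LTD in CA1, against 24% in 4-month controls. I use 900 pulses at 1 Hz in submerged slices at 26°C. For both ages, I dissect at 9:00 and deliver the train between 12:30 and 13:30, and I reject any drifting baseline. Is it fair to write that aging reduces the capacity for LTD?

Your trains fall only about four hours after dissection. LTD is still developing then, and aged slices develop it later, so equal waiting can produce a gap that mostly disappears by six hours.

Repeat with trains between 14:00 and 16:00, which is 5–7 hours after dissection, balancing times between ages. Since this timing has limited independent support, plot LTD against elapsed hours and check that both groups have stopped rising. Claim reduced capacity only if the difference survives on that plateau, and report your earlier window separately.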